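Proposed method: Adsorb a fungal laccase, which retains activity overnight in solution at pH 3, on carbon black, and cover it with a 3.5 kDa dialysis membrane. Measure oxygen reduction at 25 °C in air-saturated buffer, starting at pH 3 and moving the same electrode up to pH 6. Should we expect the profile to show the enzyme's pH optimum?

Comments: Enzyme washing away would be most reviewers' concern, but the membrane is far too tight to let it escape. What remains untested is whether tolerance in the dissolved state carries over to the adsorbed state. Attachment adds forces that may reshape a protein when its charge changes, leaving it present but inactive.

Here the enzyme meets carbon and the harshest buffer at the outset. Any lasting injury would depress all later currents, and continuing injury could shift the apparent optimum.

A protein can survive acid in solution yet be inactivated for good by the same pH on an electrode, probably through structural change. Some proteins escape this, so for laccase on carbon black it is a possibility to check before interpreting the profile.

1. Find a mild pH, perhaps 5, where the current is steady, and collect reference data there.
2. Work towards pH 3 in half-unit steps, with a newly coated electrode each time.
3. Return each to the reference buffer and calculate the fraction of background-subtracted current regained.
4. Give a control identical exchanges at the reference pH.
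5. Build the profile only over the range where recovery matches the control.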